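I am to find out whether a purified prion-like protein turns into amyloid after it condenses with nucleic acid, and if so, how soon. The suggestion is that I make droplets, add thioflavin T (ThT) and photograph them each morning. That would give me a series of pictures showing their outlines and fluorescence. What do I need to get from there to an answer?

I need more than pictures. Purified TIA-1 with single-stranded DNA forms amyloid while its droplets keep their shape and, by eye, their ThT brightness. Whether my protein does likewise isn't established, so unchanged pictures could not justify a no.

I'll record whole-sample ThT fluorescence from mixing, beside a blank of dye and nucleic acid, and compare fresh and aged material by negative-stain electron microscopy. If the signal climbs clearly above the blank and new fibrils appear, I'll call it amyloid and report when the curve got halfway to its plateau.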